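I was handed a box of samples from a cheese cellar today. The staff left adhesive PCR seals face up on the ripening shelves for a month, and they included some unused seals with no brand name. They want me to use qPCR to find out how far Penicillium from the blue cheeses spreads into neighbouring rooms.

These samples form as spores settle and lodge in glue, so any Cq I measure reflects both what landed and what I manage to recover. I could soak the seals in ethanol or acetone and extract the dried wash, but that can wipe out the signal. I might then call a mouldy room clean.

I will put the seal itself in with the beads, which should give roughly the yield of spores added by pipette. I need a 3 × 1 cm piece, bent until only its edges meet, in a PowerSoil Pro tube with 800 µL of lysis buffer. I will beat it three times for 45 seconds at 4.5 m/s, resting 15 seconds between bursts, then ice it. After repeating that sequence, I will purify and elute in about 36 µL.

My main unknown is this glue, since few materials have been checked. I will first dry known spore loads onto the spares overnight and compare them with equal loads extracted alone. If the adhesive sheds clumps or recovery is poor, I will request fresh sampling on Microseal 'B'.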